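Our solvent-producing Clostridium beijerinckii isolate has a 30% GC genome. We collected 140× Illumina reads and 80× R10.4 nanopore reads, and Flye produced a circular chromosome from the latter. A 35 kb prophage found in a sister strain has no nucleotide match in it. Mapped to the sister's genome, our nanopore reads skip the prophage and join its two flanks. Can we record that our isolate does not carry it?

Flye received only the nanopore reads, which means the straightforward reading holds. Record the prophage as absent.

To see why, trace how real DNA goes missing. Extreme GC can depress local Illumina coverage. Low coverage leaves holes in a short-read graph. An assembler founded on that graph, such as hybrid SPAdes, can then omit whole elements even when long reads contain them. The way out is to assemble those long reads independently, polish where needed, and compare nucleotide sequences.

Your chromosome never passed through an Illumina graph, so that chain has no starting point. With R10.4 reads at about 40× or more, short-read polishing also adds little. Finally, a retained prophage would yield reads covering its interior, whereas an empty site yields reads connecting its flanks, as yours do. Cite both the assembly and those reads.

Hybrid losses are inconsistent across laboratories, and assemblies at 30–68% GC can be nearly whole. If you later build a hybrid, check it by alignment against this chromosome.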